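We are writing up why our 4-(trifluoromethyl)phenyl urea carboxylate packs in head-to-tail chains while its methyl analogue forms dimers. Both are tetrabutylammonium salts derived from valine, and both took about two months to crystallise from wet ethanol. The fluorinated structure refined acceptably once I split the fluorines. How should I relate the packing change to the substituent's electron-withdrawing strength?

Verify the substituent before explaining its effect. Under those conditions CF₃ can become COOH, which could link your chains through hydrogen bonds while split fluorines mask the error. Precedent is slim, but checking is quick.

Remove the fluorines and recalculate the map. Carboxyl gives a planar carbon with two peaks roughly 123° apart, whereas CF₃ gives three peaks or a ring. Also search the mother liquor's high-resolution negative electrospray spectrum for the parent mass minus 23.998 Da. If conversion is confirmed, regrow fresh material quickly in dry solvent before making your comparison.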